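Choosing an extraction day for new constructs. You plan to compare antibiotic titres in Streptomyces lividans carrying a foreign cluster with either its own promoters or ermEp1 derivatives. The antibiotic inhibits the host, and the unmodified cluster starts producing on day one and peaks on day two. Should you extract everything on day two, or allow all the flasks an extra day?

Day two was chosen with the old promoters. In a few pamamycin-producing Streptomyces albus clones, this kind of swap delayed and prolonged production, for unknown reasons. Your early, self-inhibiting product runs that risk, so either date could undersell a good construct. Assume no direction of shift. Follow parent and constructs in triplicate from matched inocula, measuring product and biomass every 12 h through 96 h, plus at 18 h. Extend cultures that are still rising. Keep day two if the curves match, and otherwise try a separate harvest for each strain first.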